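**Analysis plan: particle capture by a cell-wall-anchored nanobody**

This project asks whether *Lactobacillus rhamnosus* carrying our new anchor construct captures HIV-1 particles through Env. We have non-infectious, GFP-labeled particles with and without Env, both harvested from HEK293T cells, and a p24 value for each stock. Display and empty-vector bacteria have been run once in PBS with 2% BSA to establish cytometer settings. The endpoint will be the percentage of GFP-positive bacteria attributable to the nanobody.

Both stocks budded from human cells, so even the Env-deleted particles carry glycoproteins. These probably engage bacterial lectins, which BSA does not block. Env-deleted particles can adhere more than Env-bearing ones, and subtracting their signal would bias capture downward.

**Conditions.** We will test both p24-matched stocks on both strains, with and without 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) during binding. The tubes containing sugar will supply the primary analysis.

**Acceptance.** Sugar should lower Env-deleted binding roughly fivefold, to a similar level on both strains, while leaving Env-bearing binding to display cells nearly unchanged. Supporting evidence is narrow and the mechanism is inferred, so we will verify both expectations in the paired tubes. Persistent background will prompt a sugar titration.

**Estimate.** Capture will equal the percentage of positive display cells minus the percentage of positive empty-vector cells, both with Env-bearing particles. The empty-vector control remains necessary because sugar can raise it slightly.

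**Reporting.** We will present all four values per buffer, together with the displaying fraction from a separate tag stain.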